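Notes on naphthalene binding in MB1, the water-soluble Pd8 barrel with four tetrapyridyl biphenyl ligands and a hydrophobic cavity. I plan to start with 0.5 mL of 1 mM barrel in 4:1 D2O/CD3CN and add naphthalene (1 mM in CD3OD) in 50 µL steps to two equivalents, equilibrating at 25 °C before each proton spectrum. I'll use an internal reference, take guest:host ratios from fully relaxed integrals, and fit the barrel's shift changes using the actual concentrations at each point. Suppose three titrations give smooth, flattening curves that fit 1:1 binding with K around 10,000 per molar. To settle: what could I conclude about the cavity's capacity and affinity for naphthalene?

Let me start with the volumes. I have 0.5 µmol of barrel, and each addition brings 0.05 µmol of naphthalene. One equivalent therefore takes 0.5 mL of methanol and two take 1 mL. My sample goes from no methanol to 50% and then 67%, while water falls from 80% to about 27%.

That is far too much to treat methanol as an inert carrier. Naphthalene enters the cavity largely to escape water, and methanol solvates it well, so affinity could fall by orders of magnitude during the titration. The barrel's shifts will also respond directly to solvent. Methanol fraction rises steeply and then levels off, so it could produce a smooth, flattening curve with no binding at all. Using actual concentrations corrects only dilution, an internal reference cannot remove proton-specific solvent shifts, and three titrations would reproduce the same distortion.

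The acetonitrile weakens hydrophobic binding too, and may occupy the cavity. At a constant 20% it would simply define my conditions, but here it falls to about 7%. It is unlikely to displace pyridyl ligands from palladium appreciably. My integrals offer no rescue either: under the fast exchange implied by moving peaks, they count free and bound guest together and merely report what I added.

I could conclude neither that the cavity holds one naphthalene nor that K is 10,000 per molar. I'll first add the same volumes of plain CD3OD to the barrel, expecting appreciable shifts, although subtracting them cannot correct a changing K. Then I'll titrate at fixed solvent composition, ideally with guest dissolved in the barrel solution itself, or use a 100 mM stock, which delivers two equivalents in 10 µL, or 2% methanol. I'll cap the tube against naphthalene loss, continue beyond two equivalents as solubility allows, and compare 1:1 and 1:2 fits at two barrel concentrations.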